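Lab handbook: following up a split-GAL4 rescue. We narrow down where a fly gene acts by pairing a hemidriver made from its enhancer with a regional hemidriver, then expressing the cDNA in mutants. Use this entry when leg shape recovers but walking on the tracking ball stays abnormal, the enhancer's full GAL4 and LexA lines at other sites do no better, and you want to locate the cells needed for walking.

1. Measure walking in otherwise normal flies carrying each construct without an effector, at rescue copy number, beside matched noncarriers. The enhancer fragment itself can impair walking while sparing shape.
2. Compare rescued mutants with those carriers. If carriers walk badly, failed rescue cannot demonstrate missing cells. Switching activators or sites preserves the fragment, so it can preserve the defect.
3. Repeat rescue using unrelated enhancers verified to cover the same cells and to be harmless alone. Keep the suspect fragment out of both halves, because any intersection containing it inherits the confound.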